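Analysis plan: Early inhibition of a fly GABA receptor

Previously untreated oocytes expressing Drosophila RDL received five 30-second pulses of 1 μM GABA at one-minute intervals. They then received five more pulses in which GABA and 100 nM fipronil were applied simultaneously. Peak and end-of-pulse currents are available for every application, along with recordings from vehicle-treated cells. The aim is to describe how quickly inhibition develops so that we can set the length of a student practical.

We will analyze these recordings as ordinary progressive block. A model that only declines can fail when an allosteric antagonist potentiates on first contact, as lotilaner can when it reaches unexposed RDL together with low GABA. The compound here is fipronil, which inhibits from the first pulse under these conditions. No potentiation term or additional experiment is needed.

After confirming a stable baseline, we will express each peak as 100 × treated peak / fifth control peak. End-of-pulse currents will be normalized to the end of that same control pulse. Vehicle recordings will show whether rundown contributes to the decline.

We will plot both measures against pulse number for each oocyte. Because block builds during an application, we expect the end of the first pulse to show more inhibition than its peak. Where the points support it, we will fit an exponential decline to a plateau and inspect the residuals. With the oocyte as the unit of replication, we will report the number of pulses needed to halve the response and use that to schedule the practical.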